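When you dissect a multidomain RNA-binding protein with point mutants and gel shifts, it is natural to expect that disabling one domain simply weakens binding, and to read a single shifted band as a 1:1 complex. In human TRBP, the weaker mutant instead forms a larger complex. With His/myc-tagged protein from E. coli, either K80A/K81A in dsRBD1 or K210A/K211A in dsRBD2 turns two-step siRNA binding into one step, with an apparent Kd roughly 50 to 100 times that of wild type's first step. The proteins have nearly identical masses, yet at 1,300 nM protein the mutant band runs slower than the wild-type complex, which itself appears to hold two proteins per siRNA at that concentration.

The band is slow because the complex takes on extra protein copies, as multimers or aggregates. By gel filtration, the mutant complexes are far larger than 1:1 and grow with protein concentration, while the wild-type peak stays put between 650 and 1,300 nM. What holds the copies together isn't established. Domains left without RNA may associate with each other, or the substitutions may make the protein aggregate regardless of RNA.

Don't assume that the effect is either present or absent with other mutations, preparations, RNAs or proteins, or in cells. Equivalent mutations in the related protein PACT, which also self-associates, weaken binding without changing complex size or mobility. Even there, the single band appears to contain a dimer.

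To check your own mutants, titrate protein up to 1,300 nM against 0.5 nM labeled RNA, and run the variants beside wild type on one native gel. Then size the complexes: Superdex 200 gel filtration at 330, 650 and 1,300 nM protein with 300 nM siRNA in 150 mM NaCl distinguishes growing complexes from steady ones, although the higher RNA concentration may favor different species from those on the gel. Include an RNA-only run, and a protein-only run to see whether assembly needs RNA.

If a mutant is oversized even without RNA, first try repurifying it or using another substitution. For measuring a domain's own binding, an isolated domain verified to be monomeric is the first alternative to try.

Let the size decide how you interpret the Kd. The usual comparison, ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], still applies between mutant and wild-type binding steps with matching stoichiometry. When the mutant complex is larger or grows with concentration, report an apparent Kd alongside its size, and don't read the change as that domain's contribution to binding.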